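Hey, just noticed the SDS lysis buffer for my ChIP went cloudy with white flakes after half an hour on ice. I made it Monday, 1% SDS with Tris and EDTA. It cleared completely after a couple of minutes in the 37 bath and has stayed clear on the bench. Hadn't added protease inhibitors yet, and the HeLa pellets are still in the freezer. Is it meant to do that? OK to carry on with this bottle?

Yes, that's normal, and the bottle is fine to use. SDS comes out of solution in the cold, and 1% readily forms white flakes on ice. Since it cleared completely on warming, the concentration is back where it should be.

As you carry on:

- Keep the bottle at room temperature and swirl it before use. Add protease inhibitors to just the volume you need today, right before lysis.
- Thaw the HeLa pellets on ice and resuspend them in the clear buffer, typically at about 100 to 200 µL per one to two million cells. The usual 10 minutes on ice is fine.
- If the lysate clouds, warm the tube briefly in your fingers until it clears before sonicating, because precipitated SDS makes shearing less consistent. Keep the sonicator cooled as usual, but avoid long waits on ice between rounds.
- Check that there are no flakes before the clearing spin, and run it at around 10 to 15 °C if SDS keeps dropping out and forming a white pellet.

Once you dilute the chromatin tenfold for the IP, the SDS will stay dissolved through the night at 4 °C.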